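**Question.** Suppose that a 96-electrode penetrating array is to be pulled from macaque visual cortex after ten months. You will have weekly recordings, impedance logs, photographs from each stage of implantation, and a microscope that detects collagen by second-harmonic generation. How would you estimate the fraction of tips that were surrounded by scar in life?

**Model answer.** One signal must identify a tissue after its surroundings have been disturbed. Markers often lose their exclusivity when conditions change: reporter brightness separates neutrophils from monocytes in healthy LysM-EGFP mice, but confuses them in Listeria-infected spleen.

Here, normal pia also contains collagen. It can come away with human arrays and cover the tips, so suspect an overestimate of scar in macaques too.

Image the whole array before cleaning and trace vessels in the view facing the tips. Mirror the traces onto the pre-insertion photograph, aligned by the electrode grid. A match that worsens on shifting or rotation indicates original pia. Large spikes on those electrodes, including in late sessions, support displacement at removal over failed penetration, while poor recordings settle nothing. Exclude pia, and calculate the fraction with and without unresolved electrodes.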